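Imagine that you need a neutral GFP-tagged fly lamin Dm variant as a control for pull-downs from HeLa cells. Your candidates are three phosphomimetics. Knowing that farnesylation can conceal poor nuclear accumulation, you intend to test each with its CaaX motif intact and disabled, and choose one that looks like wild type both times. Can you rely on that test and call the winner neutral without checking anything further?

Can disabling CaaX expose a defect that rim inspection misses? Yes. In transiently transfected human cells, a GFP-tagged fly B-type lamin with a phosphomimetic beside its nuclear localization signal is mainly nuclear while the motif works. Disable the motif and it becomes predominantly cytoplasmic, although wild type still reaches the nucleus. The intact mutant does leave clues, with less efficient rim targeting and cytoplasmic signal in at least a fifth of cells. Ask only whether it has a rim, however, and you will pass it.

So your design is right. Make all eight constructs, including both forms of wild type, and put them in the same HeLa line. That second wild type is essential, because losing CaaX weakens rim targeting all by itself.

Score about 200 cells per construct at 24 hours and again at 48. Record the rim, then call each cell nuclear or cytoplasmic if at least 75% of its signal lies there, and mixed otherwise. Remember that losing bright cells can skew the second count. If you add photobleaching, treat rim, nucleoplasm and cytoplasm separately, and compare each only with its counterpart.

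Now, at similar expression, look at the distance between each candidate and its own wild type. If a difference appears only without CaaX, or grows much larger, report CaaX-dependent masking and keep both forms for any follow-up. Otherwise, carry on with the intact form. Some phosphomimetics of this lamin have nothing further to reveal, including one that is already partly cytoplasmic when intact. Of course, a candidate that differs in either background is a poor neutral control.

What does matching in both earn you? It earns the words "no detected effect on localization." You have not measured binding, and this comparison cannot even tell import from retention. Choose a candidate that matches twice, then run its intact form beside wild type in your first pull-down.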